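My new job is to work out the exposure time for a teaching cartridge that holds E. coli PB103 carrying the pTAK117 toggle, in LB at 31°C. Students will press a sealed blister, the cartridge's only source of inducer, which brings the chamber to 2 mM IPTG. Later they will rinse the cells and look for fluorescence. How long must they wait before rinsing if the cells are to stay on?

My first thought is a time course at one concentration. Is that enough? It would mislead me if I wanted the shortest pulse this circuit can remember at any dose. The customary 2 mM misses a 30-minute pulse, whereas 10 mM switches roughly a third to a half of cells in that time.

But the blister fixes the concentration. These cells will never meet anything except 2 mM, so the minimum at that dose is exactly what students need.

I'll use exposures from 30 minutes to six hours, since switching may not begin until around three to four hours. Alongside them I'll run uninduced cells, continuously induced cells and a pulsed construct lacking the feedback repressor. After each pulse I'll wash twice, regrow without IPTG for three hours and score at least 500 cells. The threshold will come from the uninduced sample, because pulsed cells can be on yet fairly dim.

I'll vary duration alone and give the waiting time at 2 mM, with its switched fraction and time since washout.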